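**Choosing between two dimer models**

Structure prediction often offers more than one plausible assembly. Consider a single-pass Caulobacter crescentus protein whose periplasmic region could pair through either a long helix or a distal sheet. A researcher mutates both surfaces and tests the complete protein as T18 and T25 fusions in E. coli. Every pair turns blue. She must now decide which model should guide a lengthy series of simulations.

A quick reading would reject both models and might discard the true interface. Anchored fusions can remain strongly positive despite damaged contacts, possibly because the membrane concentrates them or other proteins bridge them.

Before judging either model, repeat the measurements with the periplasmic region expressed in the cytoplasm. Delete the tail and transmembrane helix, supply no signal peptide, and retain everything from the helix's periplasmic edge onward. Attach T18 and T25 at the N-terminus, with the same substitution in each. Establish a strong wild-type signal against empty vectors, then compare the mutants and immunoblot any negatives.

Favor the surface on which substitutions reduce signal without reducing protein abundance, even if their full-length counterparts remain blue. Because this strategy has been little tested across proteins, confirm representative mutants by crosslinking the full-length protein in cells before starting simulations.

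Truncation is inappropriate if the anchor drives pairing or folding requires periplasmic disulfides or cofactors. When the wild-type fragment gives no signal, base the choice on crosslinking.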